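A zebrafish biologist naturally assumes that cells glowing with the macrophage reporter mpeg1:mCherry are macrophages. At larval tail wounds, some are neutrophils, so a drug that blocks only neutrophils can seem to affect macrophages.

A microbiologist may similarly identify an inoculated bacterium by typing seven conserved genes. Purchased mice can carry residents of the same type, making failed colonisation look successful. Both identifiers also select an unsuspected population.

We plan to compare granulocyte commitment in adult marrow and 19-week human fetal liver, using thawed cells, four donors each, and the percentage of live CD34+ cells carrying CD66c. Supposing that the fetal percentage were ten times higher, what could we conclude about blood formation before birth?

Here too, a label defines identity outside its familiar setting, where anything else bearing it inflates the count.

| Label | Intended target | Also selected |
|---|---|---|
| Red reporter | Macrophages | Neutrophils |
| Sequence type | Inoculum | Residents |
| CD66c | Granulocyte progenitors | Possibly uncommitted cells |

The comparison could therefore suggest a fetal granulocyte bias that doesn't exist.

**What to learn.** CD66c, like CD33, is broadly expressed on second-trimester liver CD34+ cells, possibly on most. A high percentage establishes expression alone. Set thresholds with fetal fluorescence-minus-one controls, then overlay CD66c on CD34+CD38−CD45RA− cells carrying CD90 and CD49f, donor by donor. Before calling positive cells committed, sort them and test what they produce.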